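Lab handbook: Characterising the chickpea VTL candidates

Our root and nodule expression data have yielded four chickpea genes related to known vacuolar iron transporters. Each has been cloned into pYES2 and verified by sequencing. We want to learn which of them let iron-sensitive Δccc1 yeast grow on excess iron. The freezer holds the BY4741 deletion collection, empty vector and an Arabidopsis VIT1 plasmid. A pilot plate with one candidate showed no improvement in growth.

1. **Obtain DY150 Δccc1 and its wild-type parent, even if this means waiting for another lab to send them.** This choice matters most. VTLs that give visible rescue in DY150, a W303 derivative, can appear inactive in our freezer strain. Deleting CCC1 in another W303 strain is a fallback that needs validating.

2. **Include every candidate that has failed in BY4741, starting with the pilot gene.** Further BY4741 colonies would carry the same limitation. Log such failures as inconclusive until retested. Support for this rule is narrow and the cause is unknown, so run both backgrounds if you want to know whether our genes are affected.

3. **Make all controls in DY150.** Use the parent with empty vector, the mutant with empty vector, and the mutant with VIT1. Add a VTL known to complement if you can, because VIT1 rescue does not prove that weak activity is detectable.

4. **Spot fivefold serial dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.** Galactose induces the gene, and omitting uracil maintains the plasmid.

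5. **Read the controls first.** Everything should grow without added iron. On high iron, the empty-vector mutant should be suppressed while the positive controls grow. Titrate the iron if the gap is small, or partial rescue will be hard to see.

6. **Score against the empty-vector mutant.** Requiring wild-type growth would discard real but incomplete rescue.

7. **Follow up DY150 negatives with lower iron and checks of protein accumulation and localisation.** The protein may be weak, scarce or misplaced in yeast. Even a persistent negative leaves transport in chickpea possible.

8. **Describe positives as supporting iron removal from the cytosol.** Growth cannot distinguish vacuolar storage from export out of the cell, and it establishes neither metal specificity nor location in the plant.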